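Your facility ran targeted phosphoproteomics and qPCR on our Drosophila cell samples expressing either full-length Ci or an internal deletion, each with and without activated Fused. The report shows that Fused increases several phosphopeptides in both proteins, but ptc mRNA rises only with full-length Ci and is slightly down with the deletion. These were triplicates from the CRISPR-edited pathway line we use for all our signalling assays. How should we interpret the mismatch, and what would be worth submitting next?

Most likely, Fused still phosphorylates the deletion protein, but the missing region is needed to turn that into transcription. Alternatively, the deletion may already be maximally active, so compare ptc without Fused first. We wouldn't interpret the small decrease unless it repeats independently.

Please also check what was edited in your line, since remaining endogenous Ci, or loss of Su(fu) or Cos2, would change the interpretation. In wing discs lacking Cos2, Fused stimulates intact Ci but can inhibit deletions missing Fused sites. This may not hold in cells, but if your line and deletion fit, repeat with Cos2 restored.

We'd suggest submitting:

- Three independent repeats for qPCR of ptc and a second target such as rdx, adding empty vector and kinase-dead Fused controls.
- Matched lysates for total Ci, to correct phosphopeptide changes for abundance.
- Nuclear and cytoplasmic fractions, if levels match but the deletion stays inactive. Normal nuclear accumulation would point towards defective DNA binding or coactivator recruitment.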